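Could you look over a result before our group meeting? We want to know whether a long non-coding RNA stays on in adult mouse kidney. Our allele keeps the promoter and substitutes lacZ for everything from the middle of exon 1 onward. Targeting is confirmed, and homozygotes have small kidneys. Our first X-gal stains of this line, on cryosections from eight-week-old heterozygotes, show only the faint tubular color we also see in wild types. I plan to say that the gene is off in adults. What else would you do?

Calling the gene off would treat a possibly silent reporter as proof of absent RNA. Replacing a long non-coding RNA from exon 1 can give a real phenotype without useful staining, even with the promoter in place. Lost regulatory or splicing elements might explain this. The direct evidence comes only from Hotair, and many exon 1 reporters work, so yours is simply unvalidated.

First, confirm your breakpoints and check whether any published staining comes from exactly this allele.

Next, look for the endogenous RNA in eight-week-old wild-type kidney by in situ hybridization. This matters most, because it answers your question without relying on lacZ.

In parallel, stain sections from about five heterozygotes, their wild-type littermates, and a line known to express lacZ in kidney.

If that line turns blue and the RNA is present while your heterozygotes show only background, suspect the allele. Use hybridization for your map, or build a reporter starting in exon 2, and keep the present mice for studying kidney size. If the RNA is also undetectable, report that for this age and try younger kidneys.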